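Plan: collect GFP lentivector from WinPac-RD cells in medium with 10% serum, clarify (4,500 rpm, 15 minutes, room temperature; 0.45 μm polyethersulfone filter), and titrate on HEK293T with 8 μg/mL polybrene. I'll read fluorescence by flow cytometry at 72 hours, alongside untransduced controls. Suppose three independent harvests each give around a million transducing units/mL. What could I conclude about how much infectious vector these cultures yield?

I first wonder whether clarification throws away much vector. A speed of 4,500 rpm is roughly 2,000–4,500 g, depending on the rotor. A 100 nm particle sedimenting at around 500 S would move about 1–2 mm in 15 minutes, against a liquid column of several centimeters, so I would lose a few percent. The filter's nominal pores are about four times the particle diameter, polyethersulfone binds little protein, and 10% serum supplies several milligrams of protein per milliliter to occupy its surface. Aggregates may be removed, but changing the order of magnitude would take losses of around 90%, which is implausible without severe clogging. Half an hour of handling is also short against an infectivity half-life of hours or longer.

Next I ask whether the assay saturates. With roughly 100,000 target cells, 10 μL of this stock would give about 10% positives, whereas 1 mL would supply ten units per cell and conceal most of them. Calculating from dilutions below about 20% positive, using the cell number at transduction, handles that.

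Could the green signal be carried-over protein? By 72 hours the cells have divided about three times, diluting passively delivered GFP while integrated vector keeps producing it. Carryover would have to rival that expression in diluted samples, which is unlikely.

I would conclude that these cultures reproducibly yield about a million functional transducing units per milliliter of clarified harvest, or roughly a billion per liter, with clarification probably costing little. That is a titer on HEK293T with polybrene under these conditions. Not every competent particle reaches a cell, and other targets may give different values, but it is the appropriate working measure of infectious yield.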